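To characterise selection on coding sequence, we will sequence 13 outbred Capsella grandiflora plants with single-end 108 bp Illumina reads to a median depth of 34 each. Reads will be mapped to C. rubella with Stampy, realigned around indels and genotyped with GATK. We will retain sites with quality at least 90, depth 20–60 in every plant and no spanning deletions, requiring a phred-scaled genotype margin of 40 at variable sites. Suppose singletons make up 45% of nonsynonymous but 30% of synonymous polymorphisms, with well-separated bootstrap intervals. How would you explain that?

Let's start with a baseline. With 26 chromosomes, a neutral population of constant size gives about 27% singletons in a folded spectrum. Our synonymous 30% is close, so the nonsynonymous excess is what needs explaining.

Could our processing create it? Library amplification and base calling introduce errors that usually appear as singletons, and these weigh more heavily where true diversity is low. But to turn 30% into 45%, about a fifth of all nonsynonymous polymorphisms would have to be false. If roughly 1–2% of those sites vary, that means a few false variants per thousand sites. With at least 20 reads per plant and a genotype margin of 40, stray errors should rarely pass as heterozygotes, so we should be far below that.

Mapping can also add or remove variants. Short single-end reads can collapse paralogues, and the C. rubella reference can disfavour divergent alleles. However, the species are very close, Stampy tolerates divergence, and realignment and the depth and deletion filters remove much of the trouble. Surviving paralogues tend to look heterozygous in many plants, while missed heterozygotes should affect both classes similarly, since they share the same reads. Neither plausibly opens a 15-point gap.

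We would explain the result by purifying selection on amino-acid changes. Many are weakly deleterious, so they segregate but are held at low frequency, while strongly deleterious ones seldom appear at all. Demography affects both classes and cannot produce the contrast by itself. The 45% describes the variants we see, and estimating the fraction of new mutations under selection requires fitting a distribution of fitness effects.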